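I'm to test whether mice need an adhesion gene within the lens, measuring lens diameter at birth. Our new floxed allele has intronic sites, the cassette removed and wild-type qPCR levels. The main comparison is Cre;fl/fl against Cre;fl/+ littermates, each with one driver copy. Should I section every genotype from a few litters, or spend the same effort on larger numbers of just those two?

Cre toxicity is the obvious worry, but both groups carry the same dose. What they don't share equally is the preparation for the treatment: only one has both gene copies rebuilt, throughout the body. Whenever preparation has effects of its own, an unmatched control assigns them to the treatment. Removing calcium can stop a transporter in artificial vesicles, probably by destabilising the membrane, so a general failure looks like specific regulation.

My general failure would be an allele that works badly everywhere. Heterozygotes would be protected, and I'd blame small lenses on local deletion even if the trouble began in the retina. More animals would only sharpen the wrong answer.

So, every genotype. Intronic placement, cassette removal and normal qPCR can all hold for an allele that is practically null without Cre. I'll measure Cre-negative fl/fl lenses alongside the rest, and stain embryonic sections for protein. I'll also intercross Cre-free heterozygotes, looking for 25% homozygotes. Only the defect beyond that in Cre-negative fl/fl mice can count towards a requirement within the lens.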